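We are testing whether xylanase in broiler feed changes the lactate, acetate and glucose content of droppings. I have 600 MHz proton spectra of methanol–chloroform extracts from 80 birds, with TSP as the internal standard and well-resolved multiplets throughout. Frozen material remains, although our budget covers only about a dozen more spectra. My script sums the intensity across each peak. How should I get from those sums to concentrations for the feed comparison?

Your sums may include broad signal that survives extraction and differs between birds, however crisp the multiplets look. If it supplies a fifth of a sum, that concentration reads 25% high. Plot all spectra at identical scale and look for diverging baselines at 1–5 ppm.

If they diverge, spend your remaining runs on references from six birds per feed. Spin their fecal water through 3 kDa membranes, prewashed ten times, at 14,000 × g and 4 °C for 30 minutes.

Then add a correction to your script. Set n = W/(Hz per point), and for each phased spectrum compute z(i) = y(i) − min[y(i−n), …, y(i+n)]. Subtract the average of the first sixteenth of z, checking that it holds no peaks.

Choosing W matters most. Begin at 175 Hz, but that setting suits rats better than chickens. Smaller values can shave real peaks, and larger ones leave background. Select the best match to your filtered baselines, apply it to all 80 birds, mask the broadened water region, and recalculate against TSP.

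A feed effect should hold at nearby widths and in the references. Validation is thin and extraction losses remain, so use standard additions, especially for glucose.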